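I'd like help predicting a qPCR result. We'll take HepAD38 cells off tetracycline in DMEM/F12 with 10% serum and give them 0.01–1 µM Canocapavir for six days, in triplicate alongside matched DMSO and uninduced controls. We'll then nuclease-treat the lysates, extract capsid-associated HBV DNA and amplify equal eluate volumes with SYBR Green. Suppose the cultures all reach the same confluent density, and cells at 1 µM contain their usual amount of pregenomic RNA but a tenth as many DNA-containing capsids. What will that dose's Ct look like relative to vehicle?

Let's start with what SYBR Green sees, which is double-stranded product copied from any HBV DNA in the eluate. We have no reverse transcription step, so the unchanged pregenomic RNA contributes essentially nothing. With matched cell numbers and similar recovery, equal eluate volumes give us a fair comparison.

What else could supply template? HepAD38 cells carry integrated HBV DNA, which the drug won't reduce. If leftovers equalled a tenth of the vehicle's capsid DNA, our tenfold drop would look like 5.5-fold. But we are setting a few integrated copies, mostly digested, against roughly hundreds of protected copies per induced cell. The uninduced wells show us what almost no capsid DNA looks like, and should come up well after the treated ones.

Could the drug make capsids leaky to nuclease and hide DNA? Losing half of the remaining genomes would add one cycle, but this drug class acts mainly by preventing RNA packaging, and nothing here suggests an extra loss that large.

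So we expect the Ct at 1 µM to be about 3.3 cycles higher than vehicle, since log₂(10) is 3.32, or about 3.6 cycles at 90% efficiency. If the drug did nothing, the two Cts would match.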